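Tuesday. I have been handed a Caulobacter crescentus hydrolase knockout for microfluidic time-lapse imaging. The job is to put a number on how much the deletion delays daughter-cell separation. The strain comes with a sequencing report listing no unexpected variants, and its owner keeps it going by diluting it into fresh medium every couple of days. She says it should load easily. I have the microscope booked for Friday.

Before loading anything, I need to know how many transfers this culture has had, including construction. An amidase mutant can shed much of its chaining and slow growth in five or so passages and still sequence clean. That knowledge rests on qualitative evidence from one species, but if it applies here, I would be precisely timing an adapted strain.

I will ask for independent isolates frozen when first picked. Failing that, we rebuild and freeze immediately, keeping the miserable colonies too. I will record plate growth and texture first, since fresh mutants might not grow in liquid.

Then I will passage isolates and parent to match her culture, at least five times, banking samples along the way. Early and late stocks go on the microscope together with minimal regrowth.

The chip inlet could exclude long chains, exactly the ones whose disappearance I need to see, so I also want gentle wet mounts with clumps counted.

If the defect shrinks, I report both states and lead with the earliest. Friday's data alone get labeled "passaged strain, no secondary mutations detected, initial defect possibly greater."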